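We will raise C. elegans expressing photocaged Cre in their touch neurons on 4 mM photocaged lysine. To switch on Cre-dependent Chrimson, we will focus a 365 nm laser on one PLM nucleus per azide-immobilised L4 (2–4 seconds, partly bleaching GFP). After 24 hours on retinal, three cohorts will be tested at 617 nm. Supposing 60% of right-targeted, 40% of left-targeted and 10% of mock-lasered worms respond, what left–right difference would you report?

Your laser could do more than uncage Cre in the chosen nucleus. The two PLMs lie close together, so some light may reach the partner, although focusing makes that dose much lower, and occasional double activation would tend to shrink a difference. UV injury or incomplete uncaging would matter more if one side were consistently deeper in the worm. To create your gap, left targeting would have to succeed only about 60% as often as right targeting, which is unlikely with comparable mounting and GFP bleaching.

Azide also stresses neurons by blocking respiration, but brief exposure is reversible, both sides receive it, and there are 24 hours for recovery. Your mock group, given the same lysine and retinal, covers leaky Cre activity and spontaneous movement.

I would report that right-targeted worms respond 20 percentage points more often than left-targeted worms, 60% against 40%, with an interval from your three cohorts. Above the mock rate, that is 50 against 30 points, or roughly 1.7-fold. Either PLM can therefore drive the response, with PLMR apparently more effective. Scoring Chrimson expression on each side would let you state this per expressing neuron as well as per targeted worm.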